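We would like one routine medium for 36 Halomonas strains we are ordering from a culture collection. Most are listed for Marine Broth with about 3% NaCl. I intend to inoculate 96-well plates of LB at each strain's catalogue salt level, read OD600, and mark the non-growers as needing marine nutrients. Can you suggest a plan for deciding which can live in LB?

Use LB with 8% total NaCl, meaning 80 g per litre including any salt in the powder. At catalogue levels, roughly one Halomonas strain in five fails in LB, mostly those listed at 5% or less. Extra NaCl alone, to 8%, recovers about three quarters of these low-salt failures, so your labels would assign nutrient needs wrongly.

Allow frozen stocks 14 days, then retry poor growers at 2%. The two levels serve about 95% of strains. Record a nutrient requirement only when adding that component restores growth, and fill your first plates at 8%.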